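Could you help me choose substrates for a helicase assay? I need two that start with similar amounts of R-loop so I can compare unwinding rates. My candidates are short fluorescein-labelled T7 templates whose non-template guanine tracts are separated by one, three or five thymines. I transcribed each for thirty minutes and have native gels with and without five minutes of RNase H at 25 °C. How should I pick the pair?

A quick match on RNase H-sensitive signal could pair substrates with quite different starting amounts, distorting your rates. R-loops with a stable G-quadruplex on the displaced strand can partly survive that digest, and your single-thymine candidate is likeliest to contain more than subtraction suggests.

First, validate the shifts. Replace GTP with 1 mM ITP plus 4 mM GMP and expect neither band. Use 7-deaza-GTP plus GMP and expect only the faster. Include a quadruplex-only marker, made by slowly cooling DNA from 95 °C in 100 mM KCl and 40% PEG-200, which should sit just above duplex.

Next, quench undigested samples with 10 mM EDTA and 0.08% SDS, unheated, and separate them on a 10% native gel at 4 °C. Express the two validated bands together as a percentage of all DNA in the lane. Choose your pair on that figure, comparing the species' proportions too and keeping transcription at thirty minutes.

Finally, since other groups' findings on resistance conflict, run digestion time courses at 25 and 37 °C before using RNase H to define complete removal.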